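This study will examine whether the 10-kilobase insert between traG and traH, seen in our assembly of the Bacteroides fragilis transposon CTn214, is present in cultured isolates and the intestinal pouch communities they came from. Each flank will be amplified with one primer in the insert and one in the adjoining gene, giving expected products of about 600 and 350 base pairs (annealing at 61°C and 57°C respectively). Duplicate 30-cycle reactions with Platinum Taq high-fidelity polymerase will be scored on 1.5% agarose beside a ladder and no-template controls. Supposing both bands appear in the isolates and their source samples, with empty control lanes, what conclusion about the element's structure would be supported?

My first question is whether bands of the right size could come from other DNA. Pouch communities contain many related Bacteroides transposons, but a false result needs two separate primer pairs each to give the predicted size, in the isolates as well. At these annealing temperatures and 30 cycles, I think that unlikely, and sequencing the products would settle it.

Next I consider what the materials might add. Polymerase preparations can carry trace bacterial DNA, but this is unlikely to contain these junctions and should show in the no-template lanes. The hot-start antibody is inactivated by heating, and the agarose only sizes finished products. The polymerase could join partial products into chimeras, but that needs shared sequence, which separate insert and tra templates shouldn't offer.

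I would conclude that the insert adjoins traG on one side and traH on the other, as assembled, in both the isolates and their source communities. That argues against an assembly error or a rearrangement arising in culture. The bands establish the two junctions, while the full 10-kilobase interior still rests on the assembly, and copies lacking the insert could coexist.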